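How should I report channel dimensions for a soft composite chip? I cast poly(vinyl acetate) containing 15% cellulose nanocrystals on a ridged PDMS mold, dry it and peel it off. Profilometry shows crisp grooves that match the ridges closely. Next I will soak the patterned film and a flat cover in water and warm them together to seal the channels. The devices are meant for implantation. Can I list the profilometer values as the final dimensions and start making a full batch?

Those values would probably overstate your finished depth by two to four times. Cast films copy a mold well, but keep only about a quarter to half of their groove depth through soaking and thermal bonding. Swelling will not make up the loss.

Change the process before you scale up. After a week of vacuum drying at 60 °C, **leave the film on its mold and heat-press both between PTFE sheets at 90 °C for one hour.** Press the cover on its casting slab too. There is no established pressure, so use the lowest that brings test pieces through bonding intact. The grooves will start somewhat shallower but hold their shape much better.

Cool, demold, soak both layers overnight in deionized water at 20 °C, and bond at 50 °C for 15 minutes. Then section a few devices and report those dimensions.

For implantation, aim for a width near 50 µm. Even pressed channels can collapse at 100 µm, because the soft, wet roof sticks to the floor. Animal evidence is limited, so check your own explants.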